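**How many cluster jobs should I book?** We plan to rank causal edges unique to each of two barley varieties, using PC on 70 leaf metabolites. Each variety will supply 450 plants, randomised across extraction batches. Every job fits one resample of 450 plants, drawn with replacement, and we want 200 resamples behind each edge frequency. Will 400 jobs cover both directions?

**Best answer:** Batch effects are the obvious concern, but randomising keeps them from lining up with variety.

Your job count depends on using one draw size for both groups. That can be costly when it means shrinking a larger dataset, because fewer observations reveal fewer edges, and that group's real differences sink in the ranking. With unequal groups, you would need the larger at full size to find its own edges, and would cut it down only to find the smaller group's.

But you have 450 plants of each variety, so both are already at full size and neither gives up any power. Book the 400 jobs, 200 per variety. Record the fraction of each variety's fits containing each edge, subtract one from the other, and reverse the sign for the second list.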